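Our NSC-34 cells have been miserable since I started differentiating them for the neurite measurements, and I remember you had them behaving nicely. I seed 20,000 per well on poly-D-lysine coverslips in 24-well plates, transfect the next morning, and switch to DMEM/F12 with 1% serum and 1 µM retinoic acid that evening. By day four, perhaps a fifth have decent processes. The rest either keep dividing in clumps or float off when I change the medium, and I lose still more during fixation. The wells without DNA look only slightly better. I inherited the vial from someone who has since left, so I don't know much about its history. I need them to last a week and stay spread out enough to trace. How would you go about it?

I'd start with a fresh, low-passage vial and add laminin to the coverslips. Since the wells without DNA also struggle, the stock and attachment are your best suspects. NSC-34 cultures drift with passage and overgrowth, and mycoplasma could also explain this, so test yours now and discard it if positive. Split the replacement before 80% confluence.

Coat acid-washed coverslips with 50 to 100 µg/mL poly-D-lysine, rinse three times with water, then add 10 µg/mL laminin for two hours at 37°C and don't let it dry. Your density is probably too high for a week, so try 5,000 well-dispersed cells per well. Leave the plate on the bench for 15 minutes so they settle evenly.

Separate transfection from serum withdrawal, too. Transfect in a six-well plate, replate onto coverslips the next day, and switch medium the day after. Use DMEM/F12 with 1% serum, 1% nonessential amino acids and 1 µM retinoic acid from fresh, light-protected aliquots. Replace half every two days, running warm medium down the wall. Some cells will always keep dividing.

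To fix, add an equal volume of warm 4% paraformaldehyde with 4% sucrose directly to the medium for five minutes, then replace with full-strength fixative for another ten to fifteen. Pipette by hand, wash with PBS containing calcium and magnesium, and never drain the well completely.

Before transfecting again, run one plate comparing old and new stocks, with and without laminin, at 2,500, 5,000 and 10,000 cells. Photograph before and after medium changes to see where you lose them. If they attach but keep dividing, try 0.5% serum and 5 to 10 µM retinoic acid. If they die while still attached, lower the serum gradually over two days.

If they still lift off, use coated polymer imaging plates and trace them live. A cytoplasmic fluorescent marker makes crossing neurites easier to follow, but transient expression fades, so take a set of images on day four as well.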